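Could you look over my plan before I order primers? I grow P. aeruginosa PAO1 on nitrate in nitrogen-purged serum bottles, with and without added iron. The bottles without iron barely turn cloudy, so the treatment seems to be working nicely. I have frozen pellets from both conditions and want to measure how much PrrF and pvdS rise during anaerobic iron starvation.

Those pellets may show almost no induction. During nitrate respiration, omitting iron nearly halts growth while barely raising either transcript, so low turbidity does not demonstrate a response.

Instead, give both arms replete medium containing 5 µM Fe(II) and 1 mM calcium. Add 10 µM calprotectin, an Fe(II)-binding protein, to one and matching buffer to the other. This should permit growth and strong induction. Harvest after about 8 hours at 37°C. Results differ between labs, so confirm that PrrF and viable counts both rise.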